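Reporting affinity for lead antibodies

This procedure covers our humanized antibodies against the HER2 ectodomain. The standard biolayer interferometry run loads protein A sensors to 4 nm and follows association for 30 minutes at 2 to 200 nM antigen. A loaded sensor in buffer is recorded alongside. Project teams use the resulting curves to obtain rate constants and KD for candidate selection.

1. Challenge every antibody–antigen pair before fitting. Place equally loaded sensors in 200 nM HER2, unrelated protein, and buffer, and place an irrelevant antibody in HER2. Antigen accelerates the release of certain antibodies from protein A, so the buffer sensor alone can understate loss.
2. Continue far beyond the flat region, allowing up to two hours. At 30 minutes, continuing binding and departing complexes may cancel and imitate equilibrium, even beside a stable reference.
3. Compare raw slopes. A faster fall than in buffer, seen only for the matching pair, indicates induced release. Sinking beneath the reference strengthens the case but is not required.
4. Move affected antibodies to covalent coupling on amine-reactive sensors. Shedding just a tenth of the load erases 0.4 nm, and brief, dilute associations reduce the error but may never equilibrate.
5. Keep normal referencing for unaffected pairs, but report long capture runs only when covalent measurements agree in shape and constants. Evidence on this effect is limited, and isotype does not tell you which leads are safe.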